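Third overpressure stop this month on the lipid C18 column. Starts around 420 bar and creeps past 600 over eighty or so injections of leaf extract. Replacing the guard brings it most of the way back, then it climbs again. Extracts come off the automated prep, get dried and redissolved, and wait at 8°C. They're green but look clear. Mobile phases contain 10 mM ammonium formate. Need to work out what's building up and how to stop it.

Most likely, leaf waxes and other poorly soluble material are collecting on the guard, along with fine particles. Recovery with a new guard locates most of the blockage, and extracts can look clear while carrying enough to do this over eighty injections.

1. Waxes may precipitate at 8°C or on meeting the starting mobile phase. Chill the redissolved extracts at tray temperature for a few hours, spin cold at about 15,000 g for ten minutes and transfer the supernatant. Check on a pooled sample that your target lipids survive this.

2. Plant fines may be coming over during the automated transfer. The same spin removes them, but also move the needle further from the debris and fit a 0.2 µm inline filter ahead of the guard.

3. Pigments and very hydrophobic lipids may not be eluting fully. Extend the final high-IPA hold by three to five column volumes, and dilute the extracts or halve the injection if sensitivity allows.

4. Ammonium formate can precipitate from an IPA/acetonitrile phase, though this is less likely. Dissolve it in a little water before adding the organic solvents.

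The quickest test is to flush a blocked guard on its own to waste, first with 50:50 water/IPA and then with IPA at 50°C and low flow, comparing pressure under the same conditions after each. Recovery in the first wash suggests salt, recovery in IPA suggests waxes or pigments, and no recovery suggests particles. If pressure also climbs over a night of gradients without injections, remake the mobile phases and check the pump seals.

For the next batch, I'd fit a new guard, add the cold spin and lengthen the hold. First wash the main column with about 20 column volumes of warm IPA at low flow, as some material has probably reached it. Log the starting pressure for each injection, and if it still creeps, schedule an IPA wash every 30 samples and change the guard at about 500 bar.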